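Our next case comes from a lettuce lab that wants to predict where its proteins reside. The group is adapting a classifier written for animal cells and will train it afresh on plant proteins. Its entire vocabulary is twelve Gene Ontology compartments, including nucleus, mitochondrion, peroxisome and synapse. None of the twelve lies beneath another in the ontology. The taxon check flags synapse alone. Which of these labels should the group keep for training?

Most of you would delete synapse and everything below it, and here you would be right. That shortcut causes trouble when a term used for real plant biology descends from, or regulates, a forbidden term. Then you need to build upward from plant-wide experimental evidence and review the conflicts.

But look at this vocabulary. No other label sits beneath synapse, and compartments are not regulatory terms, so nothing valid disappears with it. There are no predictions to remap yet, either. Drop synapse, keep the other eleven, and train the classifier.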